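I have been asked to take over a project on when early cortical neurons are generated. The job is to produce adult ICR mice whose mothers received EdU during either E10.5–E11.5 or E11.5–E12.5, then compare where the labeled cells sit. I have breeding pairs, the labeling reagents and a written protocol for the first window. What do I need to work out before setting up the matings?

The main thing to settle is how to get living adults from each day. Since a pulse marks only cells copying DNA within a few hours, I am tempted to inject often and simply shift the first protocol forward by a day.

That could cost me the second group. In ICR mice, six injections four hours apart at E10.5–E11.5 let somewhat more than half the pups reach adulthood. Frequent injections at E11.5–E12.5, probably on that same schedule, leave almost every pup stillborn or abandoned. I could go about a week, until delivery, without realizing it. The likely explanation is that accumulated EdU or handling is less well tolerated on the later day, although differences in the dams or their care could also account for it. Cutting injections while holding the dose steady reduces both drug and handling.

So these are my steps.

1. I will check for plugs and call noon on the plug day E0.5.
2. I will assign separate dams to the two windows, so that no animal gets both courses.
3. The earlier dams will get six intraperitoneal injections of 15 mg/kg, four hours apart, starting at E10.5. I should lose roughly two pups in five, so I will breed about five for every three adults I need.
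4. The later dams will get four injections of 15 mg/kg, six hours apart, starting at E11.5. That means noon, 6 p.m., midnight and 6 a.m. This yields adults, but I have no firm survival rate to budget with, so I will record how many each dam weans.
5. When I map the cells, I will state each group's schedule and avoid describing the labeled neurons as a complete census.

If the project moves to another strain, stage, dose or analog, I will first randomize a few concurrent dams to the proposed schedule or no injections, starting from six-hour spacing, and compare pups weaned per pregnant dam. For the present job, two different timetables go on the calendar today.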